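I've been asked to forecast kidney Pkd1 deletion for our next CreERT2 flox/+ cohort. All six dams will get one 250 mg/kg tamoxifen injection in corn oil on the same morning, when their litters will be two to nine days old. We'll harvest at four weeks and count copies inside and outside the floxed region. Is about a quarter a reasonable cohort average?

One morning on the calendar means several stages of development, and identical treatment needn't have identical effects across them. For this gene, measured deletion drops far more steeply than weight gain suggests, and nobody knows why. On thin evidence, I expect a quarter or more at day 2, under a tenth at days 3–5, and 1% or less in the oldest litters. An average would overstate what those older pups received.

I'll propose injecting each dam on her litter's day 2. Failing that, I'll measure Pkd1 separately for every induction day. Our copy ratio may read low because excised DNA can persist as circles, so each age also gets a calibrated recombined-junction assay, with uninduced controls and enough merged wells to yield 100 positives at 1% deletion.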